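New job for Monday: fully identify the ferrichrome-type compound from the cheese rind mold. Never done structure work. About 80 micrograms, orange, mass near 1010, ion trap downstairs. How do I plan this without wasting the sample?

Plan on matching it to authentic standards, which should take under 10 micrograms. An orange ferrichrome near 1010 is most likely ferrirubin (trans double bonds) or its cis isomer ferrirhodin, so order both now. Mass alone won't distinguish them, but MS/MS can once the iron is removed.

Dissolve the sample in 400 µL of 50% methanol and freeze three quarters in aliquots. Record a visible spectrum on the rest, expecting a broad band around 440 nm, and recover it. Dilute a little twentyfold for LC-MS, so each 5 µL injection costs only 50 ng. Look for m/z 1011.4 and the sodium adduct at 1033.4, then collect MS2 and MS3, starting near 30 to 35% normalized collision energy.

Next, strip the iron from about 5 micrograms with 8-hydroxyquinoline, practicing on the standards first. Fragment the protonated free ligand at 958.5. A sparse spectrum dominated by acyl losses of 112 (846, 734, 622) indicates cis. A rich spectrum with a strong 828, from losing an internal hydroxyornithine, and weaker 759 and 629 indicates trans. Cis also gives a small 828 (acyl plus water loss) that your trap can't distinguish by mass, so judge its strength against both standards.

Confirm by coinjection on a shallow C18 gradient that separates the two standards. One unbroadened peak, matching iron-free fragments and an accurate mass from a core facility make a solid identification.

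If neither matches, grow more mold in low-iron medium and aim for a milligram or so for NMR and Marfey's amino acid analysis. Don't send the orange material for NMR, because ferric iron badly broadens the signals.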